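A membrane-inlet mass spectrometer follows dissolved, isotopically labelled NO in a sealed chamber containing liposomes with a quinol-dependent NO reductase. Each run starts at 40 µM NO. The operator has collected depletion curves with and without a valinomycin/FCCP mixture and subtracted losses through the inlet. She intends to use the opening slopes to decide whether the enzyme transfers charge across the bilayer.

Those slopes could make an electrogenic enzyme look electroneutral. Ionophores release the gradient but also multiply activity by a factor f, so observed uncoupled/coupled ratio ≈ true ratio × f. If valinomycin makes f two-thirds, 1.5 becomes 1, whatever the detector.

Such inhibition may not be general, so measure f = treated rate / solvent rate for each ionophore in detergent, where gradients vanish. Rerun fresh vesicles using only a protonophore with f near 1. Divide uncoupled by coupled slopes at one NO concentration around 5–10 µM, because high NO can preferentially shrink the numerator.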